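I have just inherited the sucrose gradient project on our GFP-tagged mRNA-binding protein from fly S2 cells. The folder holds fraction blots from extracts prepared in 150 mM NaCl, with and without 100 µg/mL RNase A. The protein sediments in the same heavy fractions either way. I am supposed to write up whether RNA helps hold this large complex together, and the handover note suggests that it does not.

An unmoved peak only answers that question if the enzyme could reach the RNA. Compact messenger ribonucleoprotein particles can survive this dose at 150 mM, and a survivor would sediment just where it did before. I need to loosen the particles while the enzyme is present.

I will therefore digest at 150, 450 and 600 mM NaCl, keeping RNase A at 100 µg/mL. Each concentration needs a mock digest too, or I could mistake disassembly by salt for RNA dependence. That makes six gradients. Thirty minutes at 25 °C is an unvalidated first guess, so I will adjust it after measuring the remaining RNA.

For each pair, I will compare the share of my protein in heavy fractions, favoring the highest salt at which the mock stays heavy. An enzyme-dependent move toward lighter fractions would reveal protected RNA. No movement anywhere would favor protein contacts. If the mock shifts too, I will try intermediate salt.

Evidence for this shielding is narrow, so I cannot assume that my protein behaves this way until I run the gradients.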